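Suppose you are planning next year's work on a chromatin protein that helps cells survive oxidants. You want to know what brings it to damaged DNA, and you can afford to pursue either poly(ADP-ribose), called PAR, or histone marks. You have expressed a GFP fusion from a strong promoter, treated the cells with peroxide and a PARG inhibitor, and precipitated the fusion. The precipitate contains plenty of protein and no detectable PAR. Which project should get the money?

You cannot choose yet, because those cells may have made hardly any PAR. An oxidative stress protein in excess can suppress its production, as CHD6 does, and blocking PARG only protects polymer that already exists. So first blot total PAR in fusion and GFP-only cells after an hour in 5 µM PARG inhibitor, with and without 1 mM peroxide. If induction collapses, incubate extracts with biotin-PAR on streptavidin beads and blot the eluates for GFP. Include biotin-only beads, GFP alone and a known binder. A negative counts against the PAR project only if that binder is captured.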